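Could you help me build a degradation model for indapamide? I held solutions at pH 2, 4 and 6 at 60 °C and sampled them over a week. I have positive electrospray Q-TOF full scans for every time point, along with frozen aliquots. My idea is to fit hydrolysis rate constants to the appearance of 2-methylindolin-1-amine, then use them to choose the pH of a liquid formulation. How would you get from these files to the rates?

Your rates depend first on following the right signal. This amine is readily dehydrogenated and may give only a faint [M+H]⁺, so curves built on that ion could stay below detection while the drug is breaking down. I would proceed in this order.

1. Reprocess every file for [M+H−2H]⁺ at m/z 147.0917, which lies 2.01565 Da below the protonated molecule. Keep a separate supporting trace at 149.1073. Begin with ±0.003 Da windows and adapt them to your calibration.

2. Decide which peak to integrate using standards of the amine and, ideally, 2-methylindol-1-amine. That oxidation product gives an ion of the very same formula at 147.0917, leaving retention time to tell them apart. Superimposable 147 and 149 profiles suggest conversion after separation. A separately eluting peak needs its own curve.

3. Test the ion choice with freshly dissolved amine, using full scan and low collision energy. Quantify on whichever ion reproducibly stands furthest above the noise in spiked buffer, and let the weaker one be absent in early, dilute samples. This check matters because support for favouring 147 is limited to one instrument, and the size of the benefit is unknown.

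4. Calibrate in each buffer and repeat controls through the run, watching both response and ion ratio across the range. Otherwise, changing oxidation could pass for an effect of pH or time.

5. Allow for the amine being consumed during incubation. Search for later oxidation products, including [M+H−4H]⁺ at 145.0760, and treat their identities as tentative. Reinject your aliquots in negative mode to measure the other half of the drug, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633.

6. Compare calibrated product amounts with the disappearance of indapamide, for which the usual [M+H]⁺ works. If the amine falls short of the acid, base the hydrolysis rates on the acid. Consider total drug loss as well when choosing the pH.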